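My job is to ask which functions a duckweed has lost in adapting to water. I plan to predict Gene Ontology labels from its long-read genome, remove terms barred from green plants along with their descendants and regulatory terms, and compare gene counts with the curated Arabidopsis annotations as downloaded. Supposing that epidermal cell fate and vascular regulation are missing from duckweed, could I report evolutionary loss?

I would be interpreting absences in a list that has already been through an automatic exclusion. If the exclusion depends on something that a whole class of real cases lacks, it manufactures an orderly, convincing gap. In food factories, requiring DNA fingerprints from two enzymes can erase entire resident Listeria innocua clones, because one enzyme gives no pattern, possibly owing to methylation.

My vanishing class would be plant functions filed with animal ones. Epidermal cell fate specification descends from epidermis development, which has been barred from plants. Regulation of vasculature development is used for plants, though its target process has been restricted to vertebrates. With those constraints, duckweed would score zero whatever its genome contained, while Arabidopsis kept its labels.

So I could not report loss, since this pruning itself deletes real plant biology. I will start from experimental annotations across green plants, add plant-only terms, and include every ancestor. Where a constraint objects, I will read the underlying annotations and retain real plant processes. I will map other predictions to their most specific allowed ancestors, then recount both species using the same vocabulary.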